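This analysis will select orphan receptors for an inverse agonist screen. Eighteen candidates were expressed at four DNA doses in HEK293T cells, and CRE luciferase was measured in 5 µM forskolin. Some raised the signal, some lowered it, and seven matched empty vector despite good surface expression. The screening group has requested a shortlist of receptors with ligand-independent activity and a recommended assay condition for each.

Each luminescence value arises from cAMP production that forskolin and Gs increase and Gi decreases. A receptor driving both proteins can match vector at every dose, so shortlisting from these data could discard active targets. The seven will remain eligible pending the following work.

1. We will repeat all titrations at zero, submaximal and high forskolin, initially 0, 5 and 50 µM, adjusted after calibrating our cells. Low backgrounds favor detecting Gs, and high backgrounds favor Gi.

2. We will repeat the submaximal condition with pertussis toxin and, separately, in Gαs/olf knockout cells whose forskolin response remains usable. A rise above vector with toxin supports Gs, while suppression in the knockout supports Gi. Known constitutive receptors will verify both interventions.

3. Every response will be expressed as receptor luminescence divided by vector luminescence, matched for cell line, total DNA and treatment.

4. Reproducibly active candidates will advance after confirmation by G-protein dissociation BRET.

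Dual-coupled receptors will be screened with one pathway disabled, because an inverse agonist that reduces both activities could otherwise leave the signal unchanged.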